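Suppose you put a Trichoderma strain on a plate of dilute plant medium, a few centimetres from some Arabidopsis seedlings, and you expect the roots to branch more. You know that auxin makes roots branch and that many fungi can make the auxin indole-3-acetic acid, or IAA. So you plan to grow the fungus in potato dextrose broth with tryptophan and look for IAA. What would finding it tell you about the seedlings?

It would tell you surprisingly little, because you changed the fungus's food. Some strains make IAA in that broth, yet in dilute liquid plant medium you can detect none, even after adding tryptophan. And those very strains branch roots on the agar.

So put your plant medium on the shaker next to the broth. Run each with and without tryptophan, extract the filtrates, and separate them on a thin-layer plate beside real IAA. Then ask four questions. Is the spot in the right place? Is it the right colour? Does it depend on tryptophan? Does the extract switch on an auxin reporter such as DR5::GUS? Before believing an empty lane, show that you can add IAA to plant medium and get it back.

Four yeses from plant medium make IAA a candidate. An empty lane still leaves room for traces, or for production triggered by roots. Either way, your next sample comes from the plate where fungus and seedling grow together. Measure its IAA by mass spectrometry, and build your explanation from there.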